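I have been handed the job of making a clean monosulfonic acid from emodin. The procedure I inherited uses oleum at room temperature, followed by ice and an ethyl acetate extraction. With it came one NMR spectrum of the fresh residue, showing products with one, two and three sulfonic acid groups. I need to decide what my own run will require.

My instinct is to weaken the reagent, but that spectrum caught a mixture still changing. Sulfonation reverses outside oleum. I'll stir the entire unneutralized residue in acetonitrile/hexane at room temperature for about three hours. I might have guessed that some disulfonic acid would survive, yet emodin sheds all its extra groups, leaving essentially one monosulfonic acid. I'll check both layers and any solid by NMR against an internal standard, then purify once the polysulfonated signals vanish. This is established only for emodin, so I'd follow any analogue over time.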